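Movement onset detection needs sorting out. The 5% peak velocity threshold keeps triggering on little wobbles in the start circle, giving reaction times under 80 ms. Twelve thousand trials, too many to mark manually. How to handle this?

Search backwards from the peak of the real reach, so that earlier wobbles can't trigger it.

1. Low-pass position at about 10 Hz with a zero-phase Butterworth filter, then calculate outward radial velocity.
2. Find the first outward movement that passes half the target distance, and take its velocity peak.
3. Step backwards to the last sample below 5% of that peak, and call the next sample onset.
4. Flag reaction times under 100 ms or over about a second, and inspect those plus 100 random trials. Any that remain very short are probably real anticipations, so exclude them and report counts by condition.

If wobbles merge into the reach, fit a line between 20% and 80% of the rising velocity and extrapolate to zero, using that method for every trial.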